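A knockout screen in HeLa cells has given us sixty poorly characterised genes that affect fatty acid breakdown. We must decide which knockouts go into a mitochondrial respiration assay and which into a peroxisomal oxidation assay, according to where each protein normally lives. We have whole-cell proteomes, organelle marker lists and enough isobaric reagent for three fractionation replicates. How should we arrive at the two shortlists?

The shortlists depend on telling two organelle profiles apart, so begin with how profiles arise.

A protein of abundance A, confined to one organelle, gives signal xᵢ ∝ A × fᵢ, where fᵢ is that organelle's share in fraction i. Normalising, pᵢ = xᵢ/Σx, cancels abundance. Purity is therefore unnecessary, provided the shares differ reproducibly.

At equilibrium, density sets those shares, and the obvious 8–18% iodixanol gradient can leave peroxisomes beside mitochondria. During pelleting, however, speed ∝ diameter² × (particle density − medium density). Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm. Doubling diameter quadruples speed, which probably explains why closely spaced spins can distinguish them. The procedure follows.

1. Preserve the organelles by lysing gently in isotonic, detergent-free sucrose. Clear intact cells at 200 × g.
2. Sample sedimentation rates finely by taking nine pellets at rising force, ending near 120,000 × g. The supernatant is fraction ten.
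3. Measure each replicate in one multiplex and calculate p for every protein.
4. Plot the markers, including on later principal components.
5. Using full profiles, divide the mean Euclidean distance between two marker sets by the mean distance within each in turn. Values near one mean poor resolution. Expect most difficulty with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion, and check whether endosomes follow peroxisomes.
6. Merge unresolved classes, classify, and examine cross-validated marker F1 scores.
7. Shortlist confident assignments only. Perhaps 35–40% of all proteins will qualify, so many candidates may remain undecided.

Support for this choice is narrow, and laboratories differ. With mouse liver, pelleting followed by denser iodixanol separates the pair well, with peroxisomes banding denser. Blot pilot fractions for both organelles before spending your labels.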